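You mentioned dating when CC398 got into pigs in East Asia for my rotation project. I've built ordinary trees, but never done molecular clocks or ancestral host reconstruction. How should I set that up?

I'd build a dated tree with BactDating first, then reconstruct host and region on it. Use BEAST afterwards if the signal justifies the effort.

1. Gather about 200 to 400 genomes with year, host and country, including global human and pig isolates. Spread them across years and thin out repeats from single farms, since sampling bias drives ancestral reconstructions. Include Chinese animal isolates, especially MSSA, because China has its own largely methicillin-susceptible animal clade outside the classic livestock one.
2. Map to S0385 with Snippy, then run Gubbins on the whole genome alignment to remove recombination. Root with an outgroup, then drop it.
3. Check root-to-tip regression in TempEst and investigate outliers. Confirm the signal with 10 to 20 date randomisations. If it is weak, widen the date range or use a published rate as a prior, and say so.
4. Run BactDating on the Gubbins output with a relaxed clock, using at least two chains and aiming for effective sample sizes above 200. Expect roughly 1 to 3 substitutions per million sites per year.
5. Reconstruct host and region with PastML, repeating on balanced subsamples. Use recorded hosts as labels. The Chinese animal clade types as "human" by the canonical SNPs, which can make a decades-old lineage look like recent spillover into pigs.
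6. To carry tree uncertainty through, run BEAST on about 150 genomes with HKY plus gamma, a relaxed clock, a skygrid prior and discrete traits. Supply constant site counts if using only SNPs.

Expect several introductions, and distinguish imported pig lineages from local host jumps. Date the Chinese animal clade separately, checking that clustered animal hosts, missing immune evasion genes and tet(L) support it, since sampling is thin. Report each introduction as a window between the clade's stem and crown dates, with credible intervals.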